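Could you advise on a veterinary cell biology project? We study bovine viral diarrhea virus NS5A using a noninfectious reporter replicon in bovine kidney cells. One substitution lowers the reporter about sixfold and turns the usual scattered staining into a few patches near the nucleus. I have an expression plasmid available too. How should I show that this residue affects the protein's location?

Lower replication can itself change how a viral protein looks, so wild type alone is an inadequate comparison. Image your replicon beside preferably two mutants from a functionally separate region, confirming equally reduced replication and protein at fixation. If they stay scattered, the sixfold drop alone cannot explain your patches. If they form patches, specificity remains open.

Your plasmid adds information, but verify either outcome in replicating cells, since expression systems can give different patterns. This advice rests on hepatitis C work, where labs disagree, so test its repeatability in your bovine cells.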